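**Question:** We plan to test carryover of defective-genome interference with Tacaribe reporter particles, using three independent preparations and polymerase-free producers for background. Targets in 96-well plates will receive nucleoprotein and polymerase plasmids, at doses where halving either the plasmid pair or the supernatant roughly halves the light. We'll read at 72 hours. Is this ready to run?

**Best answer:** You're assisting the stage that reports the result, which can drive a response so near its maximum that losses stop registering. With Tacaribe, overexpressing these helpers in targets largely conceals interference despite reduced minigenome packaging, probably by relieving competition. Hence the general preference for untransfected targets when they give enough signal.

For that concealment, though, machinery must be in surplus or the light must have stopped tracking input. Your doses exclude both. Halving the helpers lowers the signal, so they remain limiting, and halving the supernatant lowers it, so reduced delivery will register.

Run it as written. Subtract background, divide signal with the defective genome by signal without it, and interpret that ratio normally.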